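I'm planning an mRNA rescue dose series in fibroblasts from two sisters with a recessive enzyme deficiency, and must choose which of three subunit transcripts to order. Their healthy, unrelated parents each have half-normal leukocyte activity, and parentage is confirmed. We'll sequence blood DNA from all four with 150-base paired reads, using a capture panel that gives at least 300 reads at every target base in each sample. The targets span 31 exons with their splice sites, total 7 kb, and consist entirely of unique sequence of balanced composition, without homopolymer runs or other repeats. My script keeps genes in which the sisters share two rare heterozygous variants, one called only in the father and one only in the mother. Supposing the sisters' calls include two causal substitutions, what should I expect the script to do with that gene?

My first thought is that the sisters are compound heterozygotes, with one variant from each parent, so the gene passes. For that to fail, a causal variant would have to be missing from a parent's calls or present in both.

Could sequencing miss one? With at least 300 reads per base in unique, balanced, repeat-free sequence, sampling failure and mismapping are implausible for an ordinary heterozygous substitution. Both variants have also been called in the sisters with the same assay.

Could a parent transmit a variant absent from their blood? Two affected sisters make independent new mutations vanishingly unlikely, but germline mosaicism can produce that recurrence. Here, though, each parent has half-normal activity in leukocytes, the very cells supplying the DNA. That points to a defective allele in essentially all those cells, and argues against low-level mosaicism or selection having replaced them with revertant cells. Confirmed parentage removes the other route to an absent variant.

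Could a parent's low activity instead come from a deletion the script can't see? The supposition is that the two causal changes are called substitutions, so no hidden allele is needed. If both sat on one chromosome, they wouldn't by themselves explain recessive disease. Variants in two different subunit genes would require digenic inheritance, which fits poorly with the stated recessive deficiency.

Finally, could both parents carry the same variant? That could make the sisters homozygous, but we're supposing two substitutions. A parent carrying both on opposite chromosomes should be affected, rather than healthy with half-normal activity.

I expect the script to keep the gene, with one substitution called only in the father and the other only in the mother, and I'm highly confident of that. I'd run it as written and order that subunit's transcript.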